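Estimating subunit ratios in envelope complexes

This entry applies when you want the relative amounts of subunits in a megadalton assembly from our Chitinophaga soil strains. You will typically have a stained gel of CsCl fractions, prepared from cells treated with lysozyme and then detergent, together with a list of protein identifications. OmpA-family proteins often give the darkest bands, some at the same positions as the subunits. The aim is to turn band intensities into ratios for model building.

OmpA-like proteins bind peptidoglycan, so fragments surviving whole-cell digestion can apparently carry them into your fractions and distort band ratios.

1. Lyse in 1% dodecyl maltoside first to expose the wall.
2. Clarify, then spin at about 140,000 × g for 40 minutes to concentrate it.
3. Resuspend in buffered detergent with 500 mM NaCl, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate for 15 minutes at 37 °C to cut the tethers.
4. Pellet again before CsCl, because freed proteins should stay in the supernatant.
5. Compare both orders on split material before quantifying, since supporting evidence is thin.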